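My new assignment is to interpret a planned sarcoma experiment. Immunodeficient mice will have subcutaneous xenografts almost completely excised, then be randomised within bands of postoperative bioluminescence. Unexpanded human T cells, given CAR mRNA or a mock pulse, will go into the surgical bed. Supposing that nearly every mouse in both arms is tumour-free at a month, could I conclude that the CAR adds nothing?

Uneven surgery is the obvious objection, but randomising by residual signal takes care of it.

What bothers me is that the controls get a living therapy too. Once a baseline treatment exhausts the scale, stronger and weaker treatments score alike. There is a comparable difficulty in imaging, where a tether used to bring an enzyme to the cell membrane can itself, inexplicably, dislodge the protein under study. The enzyme's effect may then be understated.

If our T cells remove the remnant unassisted, even much faster killing by the CAR would be invisible at a month. I couldn't call it inactive.

In the corresponding glioblastoma model, sparse evidence suggests that unexpanded mock cells clear around 80–100% of tumours. Sarcoma may differ, so I want a saline arm to distinguish cure by cells from cure by surgery. I'll propose tumour burden on days 2, 4, 6 and 8 as the primary endpoint, expressed as change in log signal from the postoperative image. First I'll pilot each donor, with and without five days of expansion, to see whether CAR cells act before mock regression starts.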